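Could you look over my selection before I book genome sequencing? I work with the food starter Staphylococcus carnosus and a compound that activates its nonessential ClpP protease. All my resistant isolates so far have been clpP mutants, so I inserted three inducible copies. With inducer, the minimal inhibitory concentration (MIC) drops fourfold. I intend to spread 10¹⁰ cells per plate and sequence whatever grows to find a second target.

Hold the booking, because you may get as many clpP mutants as before. ClpP is an oligomer, and ordinary assembly-defective subunits from one gene can lock up good subunits from the others. Your lower MIC shows only that the inserts work.

First, measure ClpP in the parent and the new strain, with and without inducer, both with and without compound. Estimate each locus's share under treatment. If the compound induces the native promoter, your inserts may contribute very little.

Then run a pilot of both strains from independent cultures. Expect colonies to equal cells plated times your old frequency. At 10⁻⁶, your planned plates would carry 10,000 each, so spread 10⁷ to 10⁸ cells instead.

Measure survivors' MICs over a wide range, using inocula far below the reciprocal of that frequency. Tentatively attribute high values to the strongest locus and middling values to weaker ones. Sequence all four copies and promoters separately, and submit genomes only when all are intact. Expect few or none.

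This behavior has been characterized very narrowly, so let your pilot decide. If the frequency is unchanged, rethink the strain before scaling up.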